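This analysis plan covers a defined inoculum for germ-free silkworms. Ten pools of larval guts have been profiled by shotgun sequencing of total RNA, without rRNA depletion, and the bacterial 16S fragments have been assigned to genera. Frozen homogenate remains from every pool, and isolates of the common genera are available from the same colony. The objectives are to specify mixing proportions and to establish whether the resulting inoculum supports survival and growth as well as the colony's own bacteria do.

These 16S fragments come from ribosomes, so each genus's count reflects its cell number multiplied by its rRNA per cell. The second factor varies with taxon and growth state, and avoiding targeted amplification does not remove it. Used as a recipe, the counts could oversupply the leader or favour the wrong genus, making otherwise supportive strains worse than no inoculum. Proportions will therefore come from DNA, with RNA retained for questions about activity.

1. We will extract DNA from each homogenate with a bead-beating soil kit and sequence V3–V4 amplicons. Leading and rare taxa will be compared with the RNA profiles at equal 16S depth, noting that the library methods also differ.
2. Dominant DNA genera will be matched to isolates. Each share will equal the member's mean relative abundance divided by the sum of all members' means. Membership will be widened if the largest share far exceeds its surveyed range.
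3. Plate counts of the colony's feeding substrate will determine the total dose.
4. Strains will be cultured individually, adjusted to the same CFU/mL in nutrient-free buffer, and pooled in volumes proportional to their shares.
5. Survival and weight will be compared among defined-mixture, natural-community and germ-free groups, with the dish as the unit of analysis. Survival below the germ-free group will be read as harm. Hatch rate will not establish success, because it can stay normal under a harmful mixture.
6. Survivors' guts will be cultured, since inoculated imbalances can persist. Poor performance will prompt a reduction of the dominant member before any change of strains.

The DNA default rests on narrow evidence, reports from different laboratories are mixed, and dead-cell and copy-number biases remain. We will accept the recipe only after step 5 supports it in silkworms.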